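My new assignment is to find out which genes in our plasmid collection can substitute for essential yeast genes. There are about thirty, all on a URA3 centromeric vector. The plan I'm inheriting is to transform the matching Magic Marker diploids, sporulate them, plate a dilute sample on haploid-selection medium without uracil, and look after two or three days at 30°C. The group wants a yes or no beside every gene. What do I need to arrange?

I should arrange to dissect tetrads from the ordinary heterozygous deletion strains before writing "no" anywhere. Selection plates can leave about one real rescue in three undetected. Partial rescues get missed, and so can yeast's own gene.

Since experience isn't the same across labs, I need to see how our strains behave. I'll take a few negatives, each with empty vector and its native gene, and plate them as planned and also with more cells and more time. Alongside, I'll put the same plasmids into the ordinary heterozygotes, sporulate, dissect on YPD and wait about a week.

I mustn't insist on four survivors or ignore the runts. Empty vector should allow two at most. Any spore that grows on G418 and fails on 5-FOA has the deletion and needs the plasmid, so it counts. A "no" needs well-behaved controls and many wild-type spores growing without uracil, with no deletion spore rescued.

If one plating condition matches the tetrads and the native genes pass, I'll use it and dissect the negatives that matter most. Failing that, I'll dissect them all.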